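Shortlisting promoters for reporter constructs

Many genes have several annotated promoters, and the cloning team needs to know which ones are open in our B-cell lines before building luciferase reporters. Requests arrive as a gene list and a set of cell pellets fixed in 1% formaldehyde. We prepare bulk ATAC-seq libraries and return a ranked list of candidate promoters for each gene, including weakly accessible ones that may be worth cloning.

1. Plan to tagment these pellets for 30 minutes at 55 °C. Weak promoters make the shortlist only if they stand above background, and fixed nuclei give about half again as much transcription start site (TSS) enrichment as they do at the customary 37 °C. Unfixed nuclei stay at 37 °C, because heating reduces theirs.
2. Try both temperatures on each new line, because the supporting evidence is limited. Divide peak aggregate TSS coverage by coverage 2 kb away, and also record mitochondrial content and nuclear reads in pooled peaks. The peak fraction alone can conceal the improvement.
3. Order at least N/(1 − m) reads, where N is the nuclear target and m is the mitochondrial fraction. The hotter reaction increases m, which may be around one half.
4. Rank each gene's promoters by depth-normalised coverage, using libraries made at a single temperature so that preparation does not influence the order.
5. Reconsider 37 °C for enhancer requests. The higher setting favours promoters and perhaps CTCF sites, but covers enhancers slightly less well.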